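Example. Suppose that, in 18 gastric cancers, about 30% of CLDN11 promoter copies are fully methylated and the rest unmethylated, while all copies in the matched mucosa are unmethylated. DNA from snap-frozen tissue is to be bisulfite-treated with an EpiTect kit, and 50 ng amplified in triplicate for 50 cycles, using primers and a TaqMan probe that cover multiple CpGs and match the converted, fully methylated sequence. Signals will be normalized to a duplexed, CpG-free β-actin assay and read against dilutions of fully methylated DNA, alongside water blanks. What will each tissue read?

Let's start with what makes light. We get fluorescence only when both primers extend and the probe binds and is cleaved, and all three need cytosines retained at CpGs. Our 50 ng is roughly 15,000 promoter copies, so a tumour supplies about 4,500 methylated ones. Even after heavy bisulfite losses, that is ample.

Now suppose nothing were methylated. Could 50 cycles manufacture a signal? A misprimed product would still carry the unmethylated sequence under the probe, so it should stay dark. Incomplete conversion would have to spare many CpG cytosines on one molecule while converting their non-CpG neighbours. At roughly 1% failure per site, that is negligible, and wholly unconverted strands mismatch the primers. To rival the tumour we would need hundreds of such impostors, whereas a stray molecule would appear some ten cycles later and amount to around 0.1%.

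Could β-actin skew things? It corrects for recovered DNA, although tumour copy-number changes can shift individual values. That would neither erase the tumour signal nor create one in mucosa.

So we expect the cancers to read about 30% of the fully methylated standard, roughly 1.7 cycles behind it after normalization. The mucosa should read essentially zero, with normal β-actin amplification, and the water blanks should stay flat.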